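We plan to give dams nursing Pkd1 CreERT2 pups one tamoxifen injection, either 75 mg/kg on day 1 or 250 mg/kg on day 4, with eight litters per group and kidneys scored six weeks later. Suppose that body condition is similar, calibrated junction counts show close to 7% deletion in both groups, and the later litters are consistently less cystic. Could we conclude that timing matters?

When groups are treated at different ages, a milder outcome may just reflect a treatment that took less well. That is a real hazard with tamoxifen in milk: at a fixed dose, measured kidney Pkd1 deletion declines sharply after the first two days, which can pass for growing resistance to cysts.

But that explanation needs less deletion in the later group, and yours would be matched at the gene itself. Counts of the chromosomal junction aren't misled by leftover excised circles, either. So yes, you could take the result as evidence that the stage of Pkd1 loss affects severity. Analyse it by litter, and report the doses and deletion alongside the cyst scores.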